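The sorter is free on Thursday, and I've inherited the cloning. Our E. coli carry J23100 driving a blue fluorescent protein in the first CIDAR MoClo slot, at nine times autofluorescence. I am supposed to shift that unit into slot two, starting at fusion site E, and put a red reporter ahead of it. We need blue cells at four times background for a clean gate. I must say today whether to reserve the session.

Slot two replaces scar A with E right beside the -35 box, where polymerase makes contact. For J23100, I should expect roughly a tenfold drop or worse, leaving at best about 1 + (9 - 1)/10 = 1.8 times background. I won't reserve yet. I'll ask to keep blue in slot one and check red in slot two. Otherwise, since designed neutral spacers are undependable, I'll screen about two plates of random 36-base spacers between E and the promoter, retest clones matching today's brightness, and measure the finished plasmid before booking.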